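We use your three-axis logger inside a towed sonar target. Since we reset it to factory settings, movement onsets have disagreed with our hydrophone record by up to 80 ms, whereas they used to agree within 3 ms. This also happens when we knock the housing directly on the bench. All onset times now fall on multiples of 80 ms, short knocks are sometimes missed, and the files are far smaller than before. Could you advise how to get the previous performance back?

The reset has almost certainly dropped the sampling rate to 12.5 Hz, or one sample every 80 ms. That would explain the rounded onset times, the missed knocks and the smaller files.

To restore the performance, reload your old configuration or copy the settings from an old file's header, if available. Otherwise, I suggest the following:

- Set all three axes to about 1,000 Hz. You need at least 400 Hz to bring the sample spacing below 3 ms.
- Check that every sample is stored, with no averaging or downsampling.
- Disable any sleep or wake-on-motion mode, which can lose the start of a movement.
- Set any adjustable low-pass filter to between a quarter and a third of the sampling rate, and choose a range that avoids clipping, starting at ±8 g.

Then resynchronise the clock and record ten knocks alongside the hydrophone. All should appear and agree within about 3 ms. If the 80 ms steps remain, inspect the raw file. Samples still 80 ms apart mean the setting was not saved or the export is downsampling, while a slow rate only during quiet periods points to sleep mode.

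Check battery life and memory before towing, and knock the housing at the start and end of each run so that you can correct clock drift. For the runs already affected, use the hydrophone times, as interpolation cannot recover the missing detail.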